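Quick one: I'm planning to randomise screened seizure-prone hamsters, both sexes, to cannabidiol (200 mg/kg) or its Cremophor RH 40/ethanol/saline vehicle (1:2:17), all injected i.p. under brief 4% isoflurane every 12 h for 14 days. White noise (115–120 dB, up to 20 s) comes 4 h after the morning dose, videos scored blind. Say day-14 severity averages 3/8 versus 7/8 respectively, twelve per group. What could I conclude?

My first thought is that ethanol and isoflurane can both dampen seizures, and 28 rounds of handling might alter susceptibility. But both groups get all of these, and brief isoflurane and most of the ethanol should have cleared by four hours. Controls still scoring 7/8 also tell me that the procedure offers little protection by itself, so it can't plausibly explain a four-point gap.

Could this high dose simply make the hamsters too sluggish to display seizures? Some reduced activity is plausible, but wild running and convulsions are involuntary, brainstem-driven events. Hiding that much of the response would take marked motor impairment, so I find seizure suppression likelier, especially for a drug with established anticonvulsant activity.

Assuming ordinary scatter among the twelve animals per group, I would conclude that this cannabidiol regimen substantially reduces audiogenic seizure severity relative to vehicle, by about four points when tested four hours after dosing on day 14. Because the drug is still present then, I would describe it as an anticonvulsant effect during treatment, without claiming that it persists after withdrawal or requires fourteen days to develop.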